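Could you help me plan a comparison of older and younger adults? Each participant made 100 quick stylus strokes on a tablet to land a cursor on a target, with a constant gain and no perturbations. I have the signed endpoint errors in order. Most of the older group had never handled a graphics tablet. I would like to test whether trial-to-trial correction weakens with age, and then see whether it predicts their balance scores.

Both questions depend on which strokes supply each person's rate. Early strokes mainly reflect learning how the tablet maps onto the screen. They produce large errors of one sign, which depress a rate fitted to all 100. If your older participants started further off, you could find an age deficit even with identical correction, and a spurious link to balance could follow. A constant-rate state-space model would also be driven by those early errors.

Work through each participant separately.

1. Estimate the mean of strokes 91–100 by intercept-only robust regression with bisquare weights.
2. Save the width of its 95% confidence interval, which is 2·t(0.975, n−1) times the standard error for n strokes.
3. Refit for strokes 90–100, then 89–100, and onward to 1–100.
4. Treat the window with the smallest width as that person's steady state.
5. Within it, robustly fit e[t+1] − e[t] = b0 + b1·e[t]. Record −b1, its confidence interval and the stroke range.
6. Mark the window on a plot of the errors, which should lie level and close to zero. Flag very short windows and people still improving, since the procedure picks a window regardless. Check that a somewhat later start gives a similar rate.
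7. Shuffle the window's errors repeatedly and refit to obtain a reference. The rate is roughly one minus the lag-one autocorrelation, so uncorrected independent noise scores near one. Avoid describing it as a percentage corrected.

Only then compare the groups and relate the rates to balance, allowing for age and for the uncertainty in each estimate. Report window lengths and flagged participants by group.

This selection rule rests mostly on simulations. As a check, rerun your comparison on everyone's last thirty strokes, provided those are stable. You should expect similar rates, usually with less precision.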